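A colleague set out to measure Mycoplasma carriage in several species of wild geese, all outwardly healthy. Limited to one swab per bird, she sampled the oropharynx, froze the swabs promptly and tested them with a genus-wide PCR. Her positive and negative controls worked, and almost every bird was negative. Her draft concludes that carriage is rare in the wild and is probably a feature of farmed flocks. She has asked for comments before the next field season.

Repeat the sampling with cloacal swabs, and withhold the conclusion until those have been tested. The throat is a sensible site in chickens, but the mycoplasmas of geese are chiefly associated with the cloaca and reproductive tract. A nearly blank set of throat results is what one would expect even if most of these birds were carriers. Her controls show that the PCR works, but cannot show that the swab reached the organisms. Nor does the contrast with farms follow, because healthy wild geese can commonly carry mycoplasmas in the cloaca.

The revised procedure still needs only one swab. She should pass a sterile synthetic tip gently about 1–2 cm through the vent and twirl it against the wall to pick up the lining rather than just faeces. It should go into PCR-compatible medium or preservative, be kept cool, and be frozen on the day of collection at −20 °C or below.

The genus-specific 16S rRNA screen can stay, with an internal amplification control to catch inhibition by faecal material. Positives then need species PCRs, with M. anserisalpingitidis ahead of M. anseris, M. anatis and M. cloacale. Any that match none should have their 16S product sequenced before anyone calls them false. Some of the M. anserisalpingitidis results should also be confirmed from a partial rpoB sequence.

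The paper should give positive birds over tested birds for each host species and each site, with the existing results labelled as oropharyngeal. It should make no claim about illness or transmission from DNA alone.

The direction of the site difference is more certain than its size. Evidence is sparse, geographically narrow and mostly from dead white-fronted and bean geese. With permission, she could swab both ends of some birds or fresh hunted carcasses and compare how many carriers each site alone reveals.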